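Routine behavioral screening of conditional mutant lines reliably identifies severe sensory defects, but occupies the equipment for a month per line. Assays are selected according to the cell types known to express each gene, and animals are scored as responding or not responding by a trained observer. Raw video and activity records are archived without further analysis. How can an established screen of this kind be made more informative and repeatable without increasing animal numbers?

The biggest gain is to replace yes-or-no scoring with continuous measurements, starting with the archive. Latency, response amplitude, duration and habituation can reveal partial loss or hypersensitivity in animals that all count as responders. Track the videos with DeepLabCut or SLEAP, validate against blinded manual scoring, and check that the analysis detects a known mutant. Where the video is too poor for tracking, manual timing in BORIS still helps.

Use the archived controls to estimate variation from day, sex, age and observer, and retain the most repeatable measures. The activity records can also expose motor or arousal differences that resemble sensory defects. If they span a week or more, extract rhythm amplitude, the fraction of activity in the light phase and onset variability, which can be abnormal in animals that still entrain.

For new lines, run a short common battery before the targeted assays, because selecting tests only by known expression misses unexpected functions. A cell type listed as negative may express enough of the gene to depend on it, so if an unexpected deficit points to one that your Cre covers, check it by quantitative in situ. Use four or five stimulus intensities around threshold, as strong stimuli conceal mild deficits. Keep acclimation and time of day fixed, run the least stressful tests first, and test blind alongside littermates, including Cre-only controls. Dropping redundant assays and recording several arenas at once should recover the equipment time.

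Choose one primary measure per assay in advance, treat the animal as the replicate, and control the false discovery rate across lines. An LED in the frame, hidden from the animal and triggered by the stimulus, makes automated latency measurements much easier.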